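Protease treatment is meant to identify bacterial surface proteins by digesting only what lies outside. If an engineered protein makes the envelope leaky, however, internal proteins disappear too, while an anchored control can survive, possibly because it is less accessible.

Similarly, the enzyme complex formate hydrogenlyase keeps its hydrogenase activity when purified in a hydrogen-containing chamber, yet sheds a loose subunit, possibly because hydrogen weakens the contact. In both cases, a sturdy survivor conceals what the procedure has removed.

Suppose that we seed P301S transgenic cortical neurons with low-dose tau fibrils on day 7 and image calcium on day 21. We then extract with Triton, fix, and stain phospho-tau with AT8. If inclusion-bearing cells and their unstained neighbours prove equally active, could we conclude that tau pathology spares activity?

The controls are defined by an absence after harsh treatment, which removes weakly held material first. Inclusions persist like the anchored protein, while early, soluble tau can depart like the loose subunit. Both groups might therefore be impaired, hiding a real effect.

Extraction can conceal widespread seed-induced staining, so compare the neighbours' activity with that of unseeded P301S cultures. Because laboratories' results differ, pilot seeded and unseeded coverslips fixed in detergent-free 4% paraformaldehyde and permeabilised afterwards. If AT8 separates them, classify without extraction, scoring diffuse or punctate early pathology separately. If AT8 is high in both, as can happen with viral overexpression, classify inclusions with the conformational antibody MC1, the aggregate dye pFTAA or extraction, and omit the early class.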